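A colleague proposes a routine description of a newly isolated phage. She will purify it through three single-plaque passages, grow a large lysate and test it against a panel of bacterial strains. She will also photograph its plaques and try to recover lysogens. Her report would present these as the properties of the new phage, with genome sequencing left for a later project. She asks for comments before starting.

The assays are suitable, but the sequencing belongs in this project. As written, the only evidence that she has one phage is the number of passages. That number has proved insufficient for soil myoviruses, where a stock purified three times can contain two unrelated phages. How likely this is with her host is unknown, and her report could end up describing a pair under one name.

She should sequence the large lysate itself and put all the reads into a de novo assembly, aiming comfortably beyond 100-fold coverage. She should then account for each well-covered contig and examine the reads wherever something looks wrong.

Finding just one phage genome, with no mixed bases, would let her write the report as intended, with PCR confirmation of any scattered plaques on new strains. Otherwise, she can try propagating each member from a plaque verified to contain only that genome, on a host lacking both. She would then check and reassay the separate stocks.

I recommend going ahead with sequencing added, and attributing the results to the lysate until its contents are settled.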